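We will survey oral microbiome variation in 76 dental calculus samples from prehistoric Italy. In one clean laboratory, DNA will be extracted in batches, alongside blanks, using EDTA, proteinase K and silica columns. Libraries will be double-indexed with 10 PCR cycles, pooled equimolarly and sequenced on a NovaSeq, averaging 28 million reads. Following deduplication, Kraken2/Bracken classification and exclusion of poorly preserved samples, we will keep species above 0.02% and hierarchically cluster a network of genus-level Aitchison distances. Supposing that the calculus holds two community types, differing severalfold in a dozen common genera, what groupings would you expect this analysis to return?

Let's follow the DNA. During burial, some is destroyed and soil DNA enters, but our preservation screen removes the worst cases. EDTA and proteinase K release what survives, leaving a little in the pellet, and silica loses the shortest fragments. Library preparation misses some damaged molecules, and PCR favours certain GC contents. Deduplication removes extra copies, while double indexing limits reads straying between samples.

Could those losses group our samples by batch? A dozen genera shifting fourfold give roughly five Aitchison units of separation. An illustrative 20% technical shift across fifty genera gives only about 1.3. Batches would need severalfold biases to compete, which is unlikely with one protocol and ten cycles, and heavy reagent contamination should show in our blanks.

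Next, Kraken2 leaves unfamiliar organisms unclassified or assigns them to relatives, and Bracken redistributes ambiguous reads. These biases are largely shared, and merging into genera absorbs many misassignments. Could depth matter? Even with only a million classified reads, 0.02% represents 200 reads, with about 7% counting noise.

Finally, our filter discards rare species. Zeroing them sample by sample could create large log-ratio jumps, so we use one retained species list and keep its actual counts throughout. Our common genera reach the distance matrix with their contrast largely intact.

We should therefore recover two main groups matching the two community types, distinguished by those dozen genera. Finer branches may appear within them, but batch and depth are unlikely to determine the main split.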